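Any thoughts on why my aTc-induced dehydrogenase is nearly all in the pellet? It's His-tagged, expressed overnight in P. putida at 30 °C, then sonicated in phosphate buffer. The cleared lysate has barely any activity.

Most likely the enzyme is being made faster than it can fold and is forming inclusion bodies. I'd grow to an OD600 of about 0.5, cool to 18 to 20 °C, and induce overnight with your current aTc dose, a fifth of it and a twentieth. Include a four-hour induction at 25 °C, and choose by soluble activity.

First check a little of the resuspended pellet under phase contrast, since two other causes are worth excluding:

- Many intact rods mean incomplete lysis. Add 0.5 to 1 mg/mL lysozyme and sonicate longer, in short pulses on ice.
- If the cells are broken, the enzyme may be precipitating during extraction or sticking to membranes. Try 50 mM phosphate at pH 7.5 with 300 mM NaCl, 10% glycerol and 1 mM DTT. Release by 1% Triton X-100 suggests membrane association, while inclusion bodies generally stay insoluble.

Assay the uncleared lysate and pellet too, with an empty-vector control, because native NADH oxidation can mask activity. An active pellet means at least some enzyme is folded.

If gentler expression fails, supply any required metal or cofactor precursor, then try moving the His tag, fusing MBP or coexpressing GroEL/GroES. Keep refolding from urea as the last resort.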